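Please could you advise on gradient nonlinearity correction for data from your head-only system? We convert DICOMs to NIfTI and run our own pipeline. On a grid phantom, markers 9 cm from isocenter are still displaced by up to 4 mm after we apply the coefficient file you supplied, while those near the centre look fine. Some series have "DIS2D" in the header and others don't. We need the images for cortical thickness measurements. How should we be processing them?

Start from uncorrected images and apply the full 3D correction exactly once. The most likely problem is that some series are being corrected twice. "DIS2D" means the scanner has already corrected them in-plane, so applying the coefficient file repeats that correction, with little effect centrally and growing errors further out.

Check ImageType in the DICOMs or the dcm2niix JSON sidecar, since the NIfTI header doesn't retain it. Series marked "ND" are uncorrected and need the coefficient file, while "DIS3D" series need nothing further. "DIS2D" series still have through-plane distortion, so ask the site to regenerate ND versions, which is often possible while the data remain on the scanner. Treat unlabelled series as unknown until the protocol confirms their status.

To confirm the cause, scan the grid once and save ND and, if available, DIS3D reconstructions. Run your correction on the ND version and compare both with the known marker positions. They should agree to about a millimetre or better.

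If the ND result is still wrong, check the coordinates next. The correction needs true positions relative to gradient isocentre, so run it before any registration or resetting of the origin, and check table offsets and axis signs, which matter particularly for asymmetric coils. If the error instead reverses with readout polarity, it is off-resonance, so improve the shim or raise the bandwidth. If neither explains it, send us the phantom DICOMs and your command so we can check that the file matches your coil and is valid at 9 cm.

For cortical thickness, convert with dcm2niix, correct with a tool such as gradunwarp using a single spline interpolation, and then run FreeSurfer or your equivalent. Process every participant identically, and save ND images from now on. If some scans survive only as DIS2D, they need a through-plane-only correction validated on the phantom. Failing that, analyse them separately, because the bias varies with head position.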